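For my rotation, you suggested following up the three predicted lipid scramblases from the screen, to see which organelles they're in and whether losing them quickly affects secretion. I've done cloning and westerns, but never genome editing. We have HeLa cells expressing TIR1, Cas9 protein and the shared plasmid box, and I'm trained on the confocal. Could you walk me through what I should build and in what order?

Build two endogenous knock-ins per gene in parallel: 3xHA for localization and mAID-3xHA for depletion. Even a mini degron can strand a membrane protein in the ER or Golgi while cells grow normally. First check HeLa expression and topology, choosing a cytosolic terminus that TIR1 can reach and avoiding targeting motifs.

Order two guides per gene, cutting within about 10 bases of the insertion. Clone both donors with the same 500 to 800 bp homology arms, disrupted guide sites and a resistance marker. Electroporate with Cas9 and guide, drug-select, then sort single cells.

Keep two clones each, confirming junction sequences and no untagged allele. Allow about two months, staining both pools for HA and organelle markers meanwhile. If they disagree, provisionally trust 3xHA and check another tag position. A misplaced degron line is usable if it secretes normally untreated and a degron-free copy rescues depletion.

Finally, time depletion by western, using 500 µM IAA for wild-type TIR1 or 1 µM 5-Ph-IAA for F74G. Then measure secreted luciferase, including untreated degron and auxin-treated parental cells.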